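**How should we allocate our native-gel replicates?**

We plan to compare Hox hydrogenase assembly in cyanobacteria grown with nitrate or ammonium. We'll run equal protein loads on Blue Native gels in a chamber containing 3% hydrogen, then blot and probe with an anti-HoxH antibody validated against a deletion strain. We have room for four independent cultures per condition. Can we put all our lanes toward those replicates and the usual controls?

**Best answer**

Most people would ask about cross-reacting bands, but your deletion validation covers that. The other familiar danger is a low input that leaves less responsive targets looking absent. Some neurons seem to ignore stripes of guidance protein until the dose rises fivefold. Similarly, activity staining in chamber gas can miss a major Hox complex, probably because hydrogen is scarce, so activity inventories need 100% H2.

For that to happen, the signal must depend on the enzyme using hydrogen. Yours comes from antibody binding, which requires no hydrogenase turnover at all.

So yes, spend the lanes on replicates. Put both conditions and the deletion control on each gel, blot as usual, and compare the distribution of HoxH among bands, treating each culture as one replicate.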